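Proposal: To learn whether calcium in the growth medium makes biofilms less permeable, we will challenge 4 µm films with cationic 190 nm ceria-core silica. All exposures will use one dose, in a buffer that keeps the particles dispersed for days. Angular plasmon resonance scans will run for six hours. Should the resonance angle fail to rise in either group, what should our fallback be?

Review: Aggregation would be most people's first suspect, but your buffer excludes it.

What concerns me is that specimen and tracer share a signal. A specimen that loses density can cancel the contribution of a tracer moving in. With these particles, the angle can drop for around eight hours irrespective of entry, probably because the biofilm loosens near the gold. At six hours you could call both groups impermeable and miss a real calcium effect.

Turn to the reflectivity at the dip minimum, and indeed promote it to your primary early measure, because it rises with penetration while the angle is still dropping. Do not fall back on the waveguide feature, which can start faint and be lost during exposure. Fit dips without rescaling them, reference each to injection time, and subtract a particle-free control for each calcium level. Compare the size and speed of sustained rises across replicates, then verify depth confocally, since the two kinds of film might also restructure differently.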